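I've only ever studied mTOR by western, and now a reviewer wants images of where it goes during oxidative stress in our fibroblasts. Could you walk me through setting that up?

I'd use confocal immunofluorescence, co-staining for lysosomes, where mTOR is usually seen, and stress granules, which it can also enter.

1. Choose an antibody for each compartment, since one can miss a whole pool. Use Cell Signaling 7C10 at about 1:200 with mouse LAMP2 for lysosomes, and Santa Cruz sc-1549-R with mouse G3BP1 for granules, checking they suit your species. Both mTOR antibodies are rabbit, so use parallel coverslips. If sc-1549-R is unavailable, screen antibodies against different epitopes on arsenite-treated cells.
2. Grow cells on #1.5 coverslips to 60 to 70% confluence.
3. Use the stressor, dose and times from your westerns. Include untreated cells and 0.5 mM arsenite for 45 minutes as a granule control.
4. Fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton for five, and block in 3% BSA for an hour. Switch to saponin if lysosomes stain poorly.
5. Apply primaries overnight at 4°C, then cross-adsorbed 488 and 647 secondaries with DAPI for an hour.
6. Image sequentially at 63x with constant, unsaturated settings.
7. Measure mTOR within each marker's mask relative to nearby cytoplasm, in at least 30 cells per condition across three experiments. Don't compare intensities between antibodies.

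Include single stains and validate both antibodies by mTOR knockdown in your fibroblasts, especially the granule signal, which could be cross-reactivity. If granules show no mTOR but stain for its partner Raptor, suspect the antibody. Before starting, try 7C10 with 50 minutes of amino acid starvation followed by 15 of refeeding. Seeing mTOR disperse and return to lysosomes proves you can detect that pool moving. For the same reason, keep feeding times consistent throughout.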